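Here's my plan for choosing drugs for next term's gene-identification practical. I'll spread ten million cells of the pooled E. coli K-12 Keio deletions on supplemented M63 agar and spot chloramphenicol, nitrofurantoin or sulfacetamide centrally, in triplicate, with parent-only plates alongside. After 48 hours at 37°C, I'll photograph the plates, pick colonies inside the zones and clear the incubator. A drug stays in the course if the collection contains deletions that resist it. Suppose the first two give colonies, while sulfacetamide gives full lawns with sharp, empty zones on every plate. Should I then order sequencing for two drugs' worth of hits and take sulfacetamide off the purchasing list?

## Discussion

Ten million cells from roughly four thousand deletions gives about 2,500 cells per strain on each plate. Even a modest zone should cover many copies of a typical mutant, so sampling is unlikely to explain three empty zones. Sharp inhibition shows that sulfacetamide is active and that the supplements have not abolished its effect. Full lawns show that the medium supports the bulk of the pool.

However, the lawn is a poor clock for cells inside the zone. It consists of uninhibited cells and becomes visible from an enormous inoculum, whereas a resistant mutant must build a colony from one cell while still partly starved of folate. Deletions that ease this starvation may themselves slow growth on minimal medium. Sulfacetamide is also bacteriostatic, so an empty zone may contain living cells that are growing too slowly to see.

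The other two drugs do not validate the deadline. Losing a nitroreductase, for example, reduces nitrofurantoin activation at little cost to growth, so those colonies can appear quickly. Comparing all three at 48 hours thus mixes the existence of resistance with the speed at which it becomes visible. Since the criterion is whether resistant deletions exist, discarding the plates then risks a false negative. Late colonies are a reasonable expectation, though far from certain.

Keep sulfacetamide on the list for now. Incubate its plates and their parent-only partners for about a week, protected from drying, and inspect them daily. Retest any late colonies against the parent on fresh drug, since spontaneous mutation or a fading gradient could also produce growth. Hits from the first two drugs can go for sequencing, but drop sulfacetamide only if the extended incubation yields no confirmed resistant deletions.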